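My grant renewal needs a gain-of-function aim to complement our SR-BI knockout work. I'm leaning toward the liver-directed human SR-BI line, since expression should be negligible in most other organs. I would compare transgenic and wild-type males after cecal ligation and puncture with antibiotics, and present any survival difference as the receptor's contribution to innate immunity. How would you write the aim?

Describe the line as potentially adrenal-insufficient. Although the transgene is barely expressed there, these males' adrenals are almost devoid of lipid at rest and deliver subnormal corticosterone during sepsis. A survival difference alone therefore won't support your immune claim.

As your first design, propose glucocorticoid plus mineralocorticoid versus vehicle in every genotype. Budget for a small pilot, since the combination's effect on wild-type animals isn't established. Steroids can narrow a gap by worsening control survival, so define rescue in the aim as improvement over the same genotype's vehicle group.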